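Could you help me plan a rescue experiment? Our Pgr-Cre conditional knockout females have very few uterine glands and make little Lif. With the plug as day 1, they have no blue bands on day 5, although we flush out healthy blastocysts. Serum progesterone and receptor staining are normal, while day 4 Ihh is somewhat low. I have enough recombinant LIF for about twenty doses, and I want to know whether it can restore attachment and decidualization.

The usual approach is to inject LIF on day 4, replacing the natural pulse, but this assumes that progesterone has already primed the uterus. Your low Ihh puts that in doubt. A weakly responding uterus may become receptive late, so LIF can fail on day 4 and work on day 5. Normal hormone and receptor levels do not exclude this.

First, find the lag, which costs no protein. Measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5, and compare both with day 4 controls. If the first three start low, Ltf starts high, and they then approach control values, the window has shifted. If the progesterone targets never recover, waiting is unlikely to help.

Second, inject when the mutants best match those controls. This choice matters most. For a one-day lag, give 50 µg LIF intraperitoneally at 09:00 on day 5, then give intravenous blue dye and collect on day 6.

Third, collect vehicle-treated mutants on the same day, because some may implant unaided. Confirm attachment by COX2 staining around embryos. Add a day 4 LIF group if protein allows.

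Fourth, assess decidualization at equal times after attachment, comparing day 7 rescued mutants with day 6 controls. Even with normal site numbers, Bmp2 and Wnt4 may be low and vessels may invade the normally avascular primary decidual zone.

Finally, test whether longer priming corrects any such defect by inducing diapause in both genotypes. Ovariectomize on the morning of day 4 and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13.

Recovery would not prove that these females can reach term. The schedule also rests on one mutant line, so let your own markers set the day.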